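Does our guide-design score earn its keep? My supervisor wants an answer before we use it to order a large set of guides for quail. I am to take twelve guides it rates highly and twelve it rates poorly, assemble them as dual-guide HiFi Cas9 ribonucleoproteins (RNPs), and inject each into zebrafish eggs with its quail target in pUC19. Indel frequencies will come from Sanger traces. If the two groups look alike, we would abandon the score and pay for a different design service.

My verdict on the score depends on seeing differences between guides, so I need to think about the DNA preparation first. Whole-embryo lysate shows too little editing of plasmid targets in zebrafish, even with active guides. That knowledge comes from working with the assay, not from a recorded side-by-side test, but I am planning around it. If all 24 readings were squeezed toward zero, I would blame the score for a fault in my samples. The probable cause is unedited cytoplasmic plasmid amplifying alongside the edited nuclear copies. Every sample therefore gets a nuclear isolation.

I will put 10 pg of plasmid into the cytoplasm at the one-cell stage, then 3 fmol of RNP into the yolk, twice the dose for ranking on genomic targets. After 24 hours at 28°C, I will dechorionate 20 embryos per guide and wash them three times in 1 ml of ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6). I will homogenize them on ice in 20 μl of it and spin at 10,000×g for 8 minutes at 4°C.

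Next comes the part I must not trim. I resuspend the pellet in 200 μl of ice-cold buffer, underlay 200 μl of ice-cold 1 M sucrose in PBS, and spin at 5,000×g for 8 minutes at 4°C. Then I do that again.

The nuclei get lysed at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K, with 2–3 hours at 55°C and 10 minutes at 95°C. I then amplify about 600 bp across the target with backbone primers, sequence it, and run TIDE.

These values track genomic editing at a lower level, so I will compare rough ranks instead of exact percentages. I will recommend keeping the score if its favored guides cluster near the top of the nuclear ranking.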